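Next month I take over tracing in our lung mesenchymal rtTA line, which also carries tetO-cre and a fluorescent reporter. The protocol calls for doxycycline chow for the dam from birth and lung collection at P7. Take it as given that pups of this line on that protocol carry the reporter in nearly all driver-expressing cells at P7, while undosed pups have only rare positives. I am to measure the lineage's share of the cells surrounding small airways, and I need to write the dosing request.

Newborn pups do not eat chow, so any drug from the mother's diet has to reach them through her milk. In Pdgfra-rtTA;tetO-cre;Rosa-tdTomato lung, bench experience is that this route alone labels far fewer cells over the first week than adding a 100 mg/kg intraperitoneal injection at P0. A lineage can then appear to contribute less than it does, which is why I would normally inject.

What decides the matter for my line is its coverage on chow. Nearly all driver-expressing cells carry the reporter, in my tissue and at my collection age. That is the correct measure of efficiency. Had I only known that most labeled cells carry some fate marker, I could not have ruled out sparse labeling. The low background in undosed pups also tells me that the coverage depends on the drug.

An injection therefore has almost no cells left to add. I'll request the existing chow protocol from P0 to P7, keep the undosed controls, and count the cells around the airways as planned.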